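A quenched probe sitting on unwashed skin glows even before any enzyme switches it on. I've been reading how, unless the intact probe's spectrum is accounted for, that glow gets scored as activation and makes normal tissue look more like tumour.

The inhibitor trans-Ned 19 causes similar trouble in cell counting by fluorescence. Even with its usual ultraviolet excitation off, it can push reporter-negative cells over the green threshold. In both cases, something presumed dark contributes to the measurement.

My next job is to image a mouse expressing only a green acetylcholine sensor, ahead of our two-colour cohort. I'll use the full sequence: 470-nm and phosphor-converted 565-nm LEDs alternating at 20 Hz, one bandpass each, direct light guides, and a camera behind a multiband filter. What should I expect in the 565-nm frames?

The sensor is what I'm presuming dark, like the intact probe or the drug, and my emission filter will admit any light it gives. So I may see a sensor image above tissue background, fluctuating with blood volume. In the cohort, I'd mistake that for red indicator signal.

The reason is particular to the lamp: its secondary peak near 425 nm can escape the bandpass and excite green indicators. I can't predict how strongly, and many sensors respond weakly to ligand under violet light, so missing transients won't clear it.

I'll image this mouse with and without a 450-nm longpass in the 565-nm excitation path. Dimming beyond ordinary transmission loss means leakage. The longpass then stays in for the cohort.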